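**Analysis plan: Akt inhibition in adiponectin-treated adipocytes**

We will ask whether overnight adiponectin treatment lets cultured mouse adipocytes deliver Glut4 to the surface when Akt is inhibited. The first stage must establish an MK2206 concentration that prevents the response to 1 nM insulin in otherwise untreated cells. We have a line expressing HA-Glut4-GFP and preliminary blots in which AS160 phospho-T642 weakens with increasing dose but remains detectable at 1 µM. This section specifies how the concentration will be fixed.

**Deciding outcome.** Surface Glut4 will determine the dose. A sizeable T642 signal can accompany a complete translocation block, so requiring its disappearance would reject effective concentrations. Blots will document Akt engagement and carry no pass mark. Glucose uptake will not substitute, because Glut1 contributes to it.

**Design.** Cells will express the reporter alone or with MK2206-resistant Akt2-W80A, both at approximately endogenous levels. Following two hours without serum, they will receive vehicle or 0.01, 0.03, 0.1, 0.3, 1, 3 or 10 µM inhibitor for 60 minutes. Paired wells will then receive 1 nM insulin or buffer for 30 minutes.

**Measurement.** We will label HA on nonpermeabilized cells, subtract background from both channels and average HA/GFP over about 50 cells per condition. Four independent experiments will serve as replicates.

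**Selection rule.** Within each experiment, we will calculate:

Remaining fraction = (insulin with drug − drug alone) / (insulin with vehicle − vehicle alone).

The candidate will be the lowest concentration with a mean fraction of 0.10 or less in reporter-only cells, however strong its AS160 band. We anticipate that about 1 µM will be enough.

**Acceptance rule.** At the candidate concentration, mutant-expressing cells must reproduce the insulin dose-response of uninhibited controls. The mutant must also leave the response unchanged in vehicle. Good viability will not count as evidence of specificity. If rescue fails above 1 µM, where resistance is unestablished, we will suspect inhibition of the mutant or off-target activity. We will proceed only with a dose that gives both full block and full rescue.

**Scope.** Evidence from other groups is mixed, so we will plot translocation against phosphorylation to check their relationship in our line. Any move to saturating insulin or briefer pretreatment will trigger a new titration. We will not interpret blocked translocation as the loss of all Akt signaling.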